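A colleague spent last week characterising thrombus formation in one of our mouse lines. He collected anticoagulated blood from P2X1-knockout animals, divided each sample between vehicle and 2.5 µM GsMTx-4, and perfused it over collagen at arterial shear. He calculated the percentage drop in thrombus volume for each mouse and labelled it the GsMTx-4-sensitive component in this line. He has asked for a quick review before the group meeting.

These mice lack P2X1, which removes the usual objection to this design. In normal blood, P2X1 helps build thrombi, and 2.5 µM GsMTx-4 suppresses its calcium responses by roughly 40%. A vehicle comparison can then inflate the mechanosensitive contribution, so both samples need 1 µM NF449. Here the receptor is already missing from both samples, and the antagonist is unnecessary. His calculation, 100 × (1 − treated/vehicle), is appropriate, and his label correctly limits the claim to this line. He can present the analysis as it stands.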